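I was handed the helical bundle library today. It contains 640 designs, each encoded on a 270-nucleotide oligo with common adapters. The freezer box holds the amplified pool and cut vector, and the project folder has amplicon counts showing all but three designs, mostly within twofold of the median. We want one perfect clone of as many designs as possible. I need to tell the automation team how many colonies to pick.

I must sequence the plated transformants before I commit to a number. If we might pick 4,000, I want tens of thousands of independent colonies scraped, miniprepped and read with minimal PCR. I will keep outgrowth brief and hold back plates from the same transformation for the robot.

It is tempting to simulate from the counts in the folder, but they only show what happens if cloning treats every design alike. Common adapters do not ensure that. For now I will warn everyone that we might get only about 320 designs, although that is a rough precaution and our pool could be fine.

The scrape gives me p for each design, zeros included. Comparing it with the amplicons at equal depth will expose any shift. Forty-eight individual clones should roughly give u, my clean-read rate, and q, my perfect-sequence rate. I will choose N by plotting the mean of 1 − (1 − u·p·q)^N over all 640.

A low plateau would mean that more robot time buys mainly repeats. I will request batches, track new designs, and reorder the remainder once that is cheaper.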